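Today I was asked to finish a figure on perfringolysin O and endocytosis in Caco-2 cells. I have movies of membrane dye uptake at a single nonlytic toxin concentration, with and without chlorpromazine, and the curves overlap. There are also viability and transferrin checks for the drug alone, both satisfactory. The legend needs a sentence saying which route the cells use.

A quick legend saying "clathrin-independent" could mistake injured cells for an unaffected pathway. Nobody checked the dishes that got both compounds. If the pair damages membranes, leakage or repair might keep fluorescence high despite real inhibition. Support for this comes from pneumolysin in glia and is thin, so I need my own measurement.

I'll set up vehicle, chlorpromazine, toxin and both at the present concentration and at a half, a quarter and an eighth of it. Every dish gets a count of propidium iodide-positive over total cells during uptake. I want clear stimulation, fewer than about 5% positive cells and no increase from the drug. Sensitization means using less toxin and matching cytotoxicity, or replacing the drug if that fails.

Then I'll divide each trace by its starting value and by its similarly normalized toxin-free control, using drug alone for the combination, and compare areas within each run. I'll reconfirm drug activity and cross-check with dynasore, again monitoring damage. Meanwhile, the legend can say only that chlorpromazine did not reduce dye uptake at this concentration.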